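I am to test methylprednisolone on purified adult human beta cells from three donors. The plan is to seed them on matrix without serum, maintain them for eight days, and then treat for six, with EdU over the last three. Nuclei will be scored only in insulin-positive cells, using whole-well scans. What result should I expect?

Dividing fibroblasts would be most people's worry, but scoring only insulin-positive cells takes care of that. I am less easy about the long maintenance stage before anything is tested. Cultures that seem stable can keep changing, and take those changes into the experiment. Protein-producing yeast kept longer in slow continuous culture can survive less well when later brought almost to a halt, for reasons unknown.

My eight days could be a comparable wait. If so, I would underestimate the response and might write off the drug for human cells.

I know that purified adult rat beta cells without serum can lose their proliferative response to glucocorticoids by day 6 while staying viable. Starting by day 3 works, and continued dosing sustains recruitment for two weeks. Human beta cells can also proliferate in response to glucocorticoids, but whether they share this unexplained window is not established. I therefore suspect a negative, but couldn't interpret one.

I'll split each donor's cells between day 1 and day 8 starts, each with six days' exposure, identical labeling and age-matched vehicle. An early-only response would implicate timing. For the day 14 endpoint, I'll add wells treated from day 1, renewed every three days.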